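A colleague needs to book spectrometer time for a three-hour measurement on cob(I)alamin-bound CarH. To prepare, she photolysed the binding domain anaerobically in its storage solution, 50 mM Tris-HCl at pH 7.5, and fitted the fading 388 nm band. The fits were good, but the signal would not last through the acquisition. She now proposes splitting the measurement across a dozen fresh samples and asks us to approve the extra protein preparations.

Test phosphate before approving them. Her budget rests on a lifetime measured in Tris, where CarH-bound Co(I) becomes Co(II) faster, and good fits cannot expose that dependence. She should exchange a portion thoroughly into 50 mM sodium phosphate and 100 mM NaCl, pH 7.5, then follow both buffers at 388 nm with pH, ionic strength, temperature, degassing and illumination matched. No general conversion factor exists, so she must fit the new rate, k. Each sample then lasts −ln(f)/k, where f is the Co(I) fraction she needs, and that sets the number of preparations.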